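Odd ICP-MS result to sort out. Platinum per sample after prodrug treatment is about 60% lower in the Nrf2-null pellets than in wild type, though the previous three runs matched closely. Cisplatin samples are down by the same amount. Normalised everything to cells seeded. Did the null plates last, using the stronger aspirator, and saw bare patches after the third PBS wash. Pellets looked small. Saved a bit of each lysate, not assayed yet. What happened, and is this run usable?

You most likely aspirated off many of the null cells. Bare patches and small pellets point to cell loss, and normalising to cells seeded makes that look like reduced uptake of both drugs. The run isn't usable as calculated, but the saved lysates may rescue it.

Run a BCA assay on all of them, with standards in the same lysis buffer, and recalculate as ng platinum per mg protein, allowing for aliquot volumes. Use a micro BCA if they're dilute. This needs lysate saved before acid digestion. The result should tell you which case you have:

- If null protein is also down about 60% and the corrected values match earlier runs, cell loss explains it. Keep the run, note the washing problem, and use the same normalisation across any runs you pool.
- If protein is down only in treated nulls, drug toxicity probably loosened the cells before washing. Repeat with a shorter exposure or lower dose, since the remaining cells may be unrepresentative.
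- If platinum per mg is still low, check internal standard recovery and QC standards for drift, especially if the nulls were also measured last. I'd want a clean repeat before believing a biological difference over three consistent runs.
- If protein or platinum is below the quantification limit, or you only saved acid digests, record why you're excluding the run and repeat it.

Next time, alternate genotypes during harvest, add cold PBS gently down the wall, and remove it by pipette or low suction. Look at the plates before the first wash and after the last, which separates drug-induced detachment from handling losses. If the nulls still lift, coat the plates with poly-D-lysine for both lines, or harvest first and wash by centrifugation at about 300 g for five minutes. Reserve around a tenth of each lysate for protein as routine, because cells seeded also misses any difference in growth between the lines.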